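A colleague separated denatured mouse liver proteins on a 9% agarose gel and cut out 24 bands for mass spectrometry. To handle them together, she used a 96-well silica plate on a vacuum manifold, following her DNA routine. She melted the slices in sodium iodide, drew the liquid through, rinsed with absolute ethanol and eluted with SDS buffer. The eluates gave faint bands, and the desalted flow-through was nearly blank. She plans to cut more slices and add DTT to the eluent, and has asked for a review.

The most useful change is to add fresh DTT or β-mercaptoethanol to about 1% before heating. A blank flow-through suggests that her protein bound and then failed to elute, possibly because oxidation during melting crosslinked it. Reductant in the eluent alone will not rescue it, and extra slices would suffer the same loss.

For each volume of gel, she should add 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl, giving 5 M NaI, 1 M NaCl and 0.6% agarose. She should then add the reductant and bring the pH just below 5, which modestly helps proteins under about 25 kDa. After heating only until the gel dissolves, she can load in portions, rinse with absolute ethanol and elute with 0.1% SDS in 20 mM Tris at pH 8. The SDS must be removed before mass spectrometry.

The mechanism is inferred and the size of the gain is uncertain, so she should first compare a known load on her plate with and without early reductant.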